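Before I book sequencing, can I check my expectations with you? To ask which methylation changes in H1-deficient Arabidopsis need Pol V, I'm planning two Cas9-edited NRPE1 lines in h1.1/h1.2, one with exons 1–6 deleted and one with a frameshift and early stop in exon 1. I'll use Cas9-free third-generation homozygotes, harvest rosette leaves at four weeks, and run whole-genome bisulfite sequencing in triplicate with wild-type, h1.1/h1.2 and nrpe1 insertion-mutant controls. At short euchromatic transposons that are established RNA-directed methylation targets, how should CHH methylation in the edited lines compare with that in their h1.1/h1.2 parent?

Let's start with what we measure: cytosines that resist bisulfite conversion, whichever enzyme methylated them. CHH methylation at these short transposons needs continual renewal by Pol V-guided DRM2, so little inherited signal should survive into third-generation homozygotes.

Could our alleles retain activity? An exon 1 frameshift can sometimes be bypassed by downstream initiation or altered splicing. But deleting exons 1–6 removes conserved amino-terminal sequence of the largest polymerase subunit, so even a translated remnant is unlikely to work. Both alleles would need substantial activity to mislead us together. Agreement between them and with the insertion mutant at these targets would make that concern negligible.

Could another enzyme hide the loss? Removing H1 improves access to heterochromatin, where CMT2 supplies CHH methylation, but its preferred targets are long, H3K9me2-rich elements. It is unlikely to replace Pol V across our short euchromatic set, though individual loci may retain some methylation.

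We should therefore expect CHH methylation to fall sharply in both edited lines relative to h1.1/h1.2, to around the low nrpe1 control level. The parent may itself be somewhat below wild type at these sites, but should remain clearly above the edited lines. We can book the sequencing as planned.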